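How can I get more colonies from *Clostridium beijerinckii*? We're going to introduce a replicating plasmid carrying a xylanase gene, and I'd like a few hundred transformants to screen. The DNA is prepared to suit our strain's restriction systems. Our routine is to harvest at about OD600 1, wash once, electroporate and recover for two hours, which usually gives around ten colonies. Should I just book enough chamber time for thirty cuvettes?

Try a different cell preparation before committing to thirty pulses. In *C. acetobutylicum* ATCC 824, dense cultures with one wash and a short recovery give roughly 3,000 times fewer transformants from a methylated replicating plasmid than a modified procedure does. Results differ from lab to lab, and the gain isn't established in your species, so treat this as a reason to test it.

Prepare one batch your normal way. For the other, collect cells at OD600 0.2–0.25 and wash them twice in ice-cold anaerobic buffer (270 mM sucrose, 5 mM each of Na₂HPO₄ and NaH₂PO₄, pH 7.4). Concentrate about 200-fold, add DMSO to 10% (w/v), pulse, and recover in warm anaerobic medium for at least four hours. Make all four changes, as the improvement hasn't been pinned on any one.

Use the same plasmid stock for both, plate dilutions, and calculate colonies ÷ (µg of DNA × fraction plated). If the modified batch is well ahead, repeat with fresh cells and use it for the xylanase screen. If it isn't, keep your routine and book the extra cuvettes.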